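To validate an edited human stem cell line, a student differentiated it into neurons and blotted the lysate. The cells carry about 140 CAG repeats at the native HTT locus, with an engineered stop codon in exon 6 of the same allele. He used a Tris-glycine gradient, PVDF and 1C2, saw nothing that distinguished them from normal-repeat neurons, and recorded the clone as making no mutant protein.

That entry is premature, because scarce exon 1-sized huntingtin can escape 1C2 despite its expansion and can be lost on PVDF. He should reblot onto nitrocellulose and use mEM48, starting at 1:50, to seek soluble fragment and aggregates. Even with a stop in exon 6, the product may run around 50 kDa on his gradient, or around 100 kDa on Tris-acetate, so he needs a repeat-matched exon 1 standard alongside. The supporting evidence is from mouse brain and is inconsistent across laboratories, so he should compare both workflows in these neurons.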